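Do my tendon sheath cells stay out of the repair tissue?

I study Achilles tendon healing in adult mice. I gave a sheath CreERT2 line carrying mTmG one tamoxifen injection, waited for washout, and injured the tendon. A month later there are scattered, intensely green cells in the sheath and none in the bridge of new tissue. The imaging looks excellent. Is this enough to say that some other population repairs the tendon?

It is customary to treat the green sheath as a positive control and trust the empty bridge. However, that control shows only that recombined cells are visible. The sheath cells that entered the wound may never have recombined.

With a single injection, two Rosa26 reporters can differ over tenfold in how many cells they mark. In embryonic lung traced with Wnt2-CreERT2, R26R-EYFP is dimmer than mTmG yet much more efficient. That is too narrow a basis for predicting tendon, so check directly.

Breed your driver to EYFP/mTmG mice and dose the single-reporter siblings identically. In uninjured sheaths, use flow cytometry to divide labeled cells by live cells, and calculate the ratio between reporters separately for several litters. Repeat the injury with both reporters, stain thick sections with anti-GFP, and look for clusters in the bridge. Confirm their identity with independent markers, check driver expression at dosing, and include injured mice that never received tamoxifen.

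For now, report that bridge labeling was undetected, but incomplete recombination leaves a sheath contribution possible.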